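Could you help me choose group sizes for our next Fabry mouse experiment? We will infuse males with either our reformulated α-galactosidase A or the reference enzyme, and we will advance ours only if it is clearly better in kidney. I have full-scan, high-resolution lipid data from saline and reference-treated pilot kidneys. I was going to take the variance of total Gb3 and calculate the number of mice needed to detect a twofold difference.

What catches my attention is that your twofold target refers to total Gb3 in kidney. Mouse kidney stores mono- and di-hydroxylated Gb3 that the enzyme hardly lowers. If that is half the starting pool, enzymes leaving 20% and 10% of the rest give totals of 60% and 55%. Your target could be unreachable with any number of mice.

Reprocess the pilot first. Fix a species list from pooled saline and treated extracts, covering roughly C16 to C26 with unsaturated forms, and classify it by zero, one or two extra ceramide hydroxyls. Normalize to internal standard and protein, then sum each class per mouse.

Make the non-hydroxylated sum your primary endpoint, and calculate s, the standard deviation of its natural logarithm in treated mice. For 80% power at two-sided 5% significance, each group needs approximately 15.7 × s²/(ln 2)² animals, plus a few if groups are small.

Base advancement on the geometric mean ratio and its confidence interval, reporting both hydroxylated classes separately. Improved discrimination is expected from arithmetic but unproven, so check that your pilot values are comfortably quantifiable.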